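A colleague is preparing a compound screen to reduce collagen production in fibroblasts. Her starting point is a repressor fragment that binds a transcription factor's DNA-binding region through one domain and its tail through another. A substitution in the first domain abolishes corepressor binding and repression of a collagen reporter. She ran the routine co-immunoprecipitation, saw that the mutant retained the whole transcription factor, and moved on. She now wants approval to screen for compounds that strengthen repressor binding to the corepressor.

The screen assumes that losing the corepressor is what relieved repression, and that has not been shown. The substitution lies in a domain that also holds the factor's DNA-binding region. If that contact broke, the tail could still bring the factor down and give a normal-looking band. She could then spend the whole screen on an interface unrelated to repression.

Approval should wait chiefly on one experiment. She should compare the original and substituted fragments against the whole factor, the factor without its tail, and the factor without its DNA-binding region, checking inputs and nuclear localization. The tailless version matters most, because it makes binding depend on the mutated domain. She must use the fragment from the reporter assay, since a substitution can behave differently in an isolated domain.

Three further checks would clarify the mechanism.

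1. She should disable the fragment's tail-binding site. Continued repression would show that this contact is dispensable, although it would not implicate the corepressor, because the other contact remains.
2. She should shorten the fragment and measure factor binding, corepressor binding and repression for each piece. A piece that represses without the corepressor would weaken the screen's premise, though the longer fragment might still use it.
3. She should ask whether removing the suspected target region removes sensitivity. Here that means swapping in another DNA-binding domain with a matching reporter, so that baseline transcription stays measurable. An unrelated promoter controlled by the same corepressor would reveal general disruption.

If both contacts survive individually, the mutant supports her choice of screen, bearing in mind that pull-downs establish neither affinity nor direct contact. If one disappears along with corepressor binding, either or both may be required, and she needs a cleaner mutant before committing. For now, her proposal can say only that repression depends on this residue.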